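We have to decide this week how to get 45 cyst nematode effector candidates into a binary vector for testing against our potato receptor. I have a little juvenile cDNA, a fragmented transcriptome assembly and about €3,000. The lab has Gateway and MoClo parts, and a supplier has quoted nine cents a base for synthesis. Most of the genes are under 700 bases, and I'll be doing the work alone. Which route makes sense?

I'd have them synthesised and use MoClo. Even at 700 bases each, 45 genes cost €2,835, and an average of 500 after removing signal peptides brings that to about €2,000. Working alone with scarce cDNA, you could spend weeks on failed PCRs. The main risk is ordering wrong sequences from that assembly.

1. Check every model against published Globodera or Heterodera genomes on WormBase ParaSite, and against your reads. Hold back anything truncated or possibly chimeric.
2. Ask whether the quote covers linear fragments or verified clones, and about minimum charges and VAT. Keep about €700 for enzymes, sequencing and repeats.
3. Compare two cleavage predictors and replace each clear-cut signal peptide with a start codon. If they disagree or the peptide exceeds about 30 residues, order the whole coding sequence (about €10 extra), so you can test it beside staggered truncations made by PCR. Cutting too far can abolish recognition of a fungal effector, and might do so in nematode effectors too. For all genes, remove internal BsaI and BpiI sites silently, and add flanks matching your parts. Omit the stop codon if you want a C-terminal tag.
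4. Assemble fragments directly into a Level 1 binary acceptor with a 35S promoter, small tag and terminator. Use about 20 fmol of vector and 40 fmol of each part, with BsaI and T4 ligase, for 30 cycles of three minutes at 37°C and four at 16°C.
5. Try four first, then do the rest in a plate. Pick two colonies each, sequence one and keep the other in reserve. Allow three to four weeks from delivery to Agrobacterium stocks.

Save the cDNA for the doubtful models, using RACE where ends are missing. If the total runs over budget, amplify the longest well-supported genes yourself, since they cost most to synthesise. If verified clones in your own vector fit the budget, take those and skip the assembly. Gateway is better only if you need a particular destination vector, such as one for PVX screening in potato, because Clonase adds up over 45 genes.

Before ordering, simulate every assembly to check the tag's reading frame, and add a recognised Gp-RBP-1 variant to use with Gpa2 as a positive control in the same backbone.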